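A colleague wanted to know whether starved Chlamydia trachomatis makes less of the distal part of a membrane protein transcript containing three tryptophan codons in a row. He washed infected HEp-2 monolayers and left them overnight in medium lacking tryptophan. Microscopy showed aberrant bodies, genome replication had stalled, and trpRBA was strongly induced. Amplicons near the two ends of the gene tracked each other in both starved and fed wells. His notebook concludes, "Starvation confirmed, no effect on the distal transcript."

Flat ratios like these arise either because a gene does not respond or because the shortage was too mild to affect it. His checks cannot separate those cases. Withdrawal can drive persistence and roughly 100-fold trpRBA induction without triggering the downstream loss, or polarity, that harsher treatments cause in ytgCR. The entry should read, "No polarity detected with medium-only limitation."

The repeat needs a stronger treatment and proof that it causes polarity. He should add 120 µM indolmycin to tryptophan-free medium, keeping vehicle and fed wells for comparison. Hours 8 to 28 after infection are a starting window to pilot in his line. A confirming arm should receive interferon-gamma, titrated from around 0.5 ng/mL.

Using efficient primers that bracket the codons, he should calculate 2^(Ct5′ − Ct3′) for his gene and ytgCR, with similarly spaced groEL_1 and ompA amplicons as specificity checks. A negative becomes informative once the ytgCR ratio falls relative to controls. No severity threshold is established, and three consecutive tryptophan codons do not guarantee a response, so his gene may still prove unaffected.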